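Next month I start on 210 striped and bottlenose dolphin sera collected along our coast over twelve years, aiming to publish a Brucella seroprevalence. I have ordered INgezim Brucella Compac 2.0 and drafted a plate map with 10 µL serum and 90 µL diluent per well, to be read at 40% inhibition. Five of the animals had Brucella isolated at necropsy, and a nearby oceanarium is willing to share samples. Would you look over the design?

Your volumes make a 1:10 dilution, which is a livestock setting and too concentrated for dolphins. Expect several percent of unexposed animals to cross the threshold, probably because other serum components or cross-reacting antibodies obstruct the kit's antibody. If exposure is uncommon, they could make up much of your published figure. At 1:5 the error grows to around one in five.

Redraw the map for 5 µL serum and 95 µL diluent, a final 1:20, and retain 40%. Before committing the archive, verify this as follows.

First, make your five culture-confirmed animals the positive panel, and borrow more if you can. Ask the oceanarium, and others if necessary, for sera from dozens of previously seronegative dolphins with neither wild contact nor signs compatible with brucellosis. Your remaining coastal samples cannot measure specificity, as their status is unknown.

Second, put both panels through 1:5, 1:10, 1:20 and 1:40, with two wells for each.

Third, work out percent inhibition as 100 × (1 − sample OD / negative control OD), where OD is optical density, and plot the panels together by dilution.

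Fourth, consider only dilutions with no false positives, and pick the one that finds the most infected dolphins. This will probably be 1:20, since weaker positives can slip under the threshold at 1:40.

Fifth, confirm the choice on reference sera that played no part in selecting it, if any are available, and then run the archive.

In the paper, give confidence intervals and present the dilution as provisional. Sensitivity is poorly established, particularly for early responses, and clean oceanarium serum may not represent carcass material. Keep ELISA positives even if Rose Bengal disagrees. To claim infection as well as exposure, use culture and PCR, beginning with any stored cerebrum and cerebrospinal fluid.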